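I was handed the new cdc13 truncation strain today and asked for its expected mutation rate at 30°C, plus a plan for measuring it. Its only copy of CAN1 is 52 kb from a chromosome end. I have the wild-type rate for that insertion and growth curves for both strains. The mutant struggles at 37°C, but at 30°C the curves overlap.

First I must allow for resection reaching my reporter, so I will pencil in four times the wild-type rate. Those curves tell me about the ordinary cell. Most of my resistant colonies could descend from a few cells that survived with long stretches of easily mutated single-stranded DNA. Such stretches can run past 70 kb, although their effect should be gone around 90 kb.

That expectation comes from just one allele on one arm, so I need my own map. I will build matching mutant and wild-type strains with the sole CAN1 near 30, 75 and 100 kb, and look for Ddc1 foci as a sign of uncapping.

Stocks stay at 23°C. I will grow twelve cultures per strain at 30°C, more for the 75 kb site, where I expect only a doubling, and select on canavanine at 23°C. From each mutant frequency f and final cell count N, I will solve μ = f/ln(Nμ), then compare median rates with 95% confidence intervals. If my explanation is right, deleting REV3 should erase the excess.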